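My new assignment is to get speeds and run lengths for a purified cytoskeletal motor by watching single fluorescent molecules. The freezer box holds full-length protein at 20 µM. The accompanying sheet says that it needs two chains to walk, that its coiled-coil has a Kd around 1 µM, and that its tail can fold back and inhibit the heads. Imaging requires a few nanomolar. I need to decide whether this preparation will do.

Equilibrium arithmetic says nearly everything will be monomeric, but a sample diluted seconds ago may still hold the stock's dimers. I cannot get their lifetime from Kd, and a guessed off-rate is no reason to give up. Neither is the inhibitory tail, since I need only some molecules active.

I will ready each chamber first, dilute straight from 20 µM, and load immediately. The pairs might separate faster than I can load, so I will track run frequency over time and compare with a dilution left standing. Only then will I consider engineering a dimer.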